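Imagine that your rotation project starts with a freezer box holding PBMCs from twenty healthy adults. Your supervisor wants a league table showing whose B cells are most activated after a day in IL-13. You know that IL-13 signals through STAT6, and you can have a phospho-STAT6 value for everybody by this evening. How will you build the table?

You'll need to come back tomorrow, because tonight's number tells you only that the message got started. Our cells naturally make a clipped version of the receptor chain IL-13Rα1. Engineer a B-cell line to carry more of it alongside the full version, and you get similar phospho-STAT6 but less CD23. Among real donors, too, someone occasionally signals strongly and then fails to turn up CD23. The evidence there is slender, and we don't know that the clipped receptor is to blame. But that person would sit near the top of your table.

So enrich the B cells by negative selection and run two cultures per person, one with 20 nanograms per milliliter of IL-13 and one without. Sample phospho-STAT6 at thirty minutes. Tomorrow, stain for viability, CD19 and CD23, and subtract the untreated percentage of CD23-positive cells from the treated percentage. Why tomorrow's untreated cells? Because today's CD23 fades quickly without stimulation.

Put one readout on each axis, and repeat the people who stray. If everything agrees, phospho-STAT6 can stand in. If living cells keep giving you two answers, build your table from CD23 induction.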